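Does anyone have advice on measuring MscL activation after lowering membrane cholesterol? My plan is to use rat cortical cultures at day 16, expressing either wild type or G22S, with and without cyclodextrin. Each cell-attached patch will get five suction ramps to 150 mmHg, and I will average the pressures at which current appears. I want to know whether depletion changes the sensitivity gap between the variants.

Look at the waveforms before you average anything. Untreated neurons give sputtering little partial currents as well as large, steadier full currents that end abruptly when suction stops. The gap you want is in the full ones, where G22S opens around 50 mmHg lower. Partial thresholds barely differ. If cyclodextrin merely changed the proportions of the two, your average would move and you could mistake that for altered sensitivity.

You will have to see for yourself how depleted cells behave. Try about ten identical ramps on a few patches from all four groups, following shape and threshold across cycles. Save the late ones, since full responses often seem to follow partial ones, though the support for that is slim. Match cycle numbers if thresholds won't settle.

Classify with variant and treatment concealed, report patches that never reach a full response, and cross-check with excised patches. Firing is a separate question, answered from partial currents and spikes. For yours, take one full threshold per cell and test whether the variant difference changes with treatment.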